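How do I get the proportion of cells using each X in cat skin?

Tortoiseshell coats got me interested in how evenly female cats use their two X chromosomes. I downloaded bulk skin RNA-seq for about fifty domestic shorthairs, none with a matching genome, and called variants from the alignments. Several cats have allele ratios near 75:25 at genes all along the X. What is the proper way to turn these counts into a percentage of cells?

Some public RNA-seq samples have unequal allele counts on their autosomes as well as on the X. X-inactivation cannot explain that, and neither bias filtering nor agreement among X-linked genes rules it out. The cause is unsettled, although pooling, contamination and chimerism are plausible. An equal mixture of a heterozygote and a homozygote would give your 75:25 at a site without any skew. Each cat therefore needs its own autosomal control.

1. Correct mapping bias. Use sites with ten or more reads for each allele, taking only the deepest per gene. Remove those with a mean reference fraction outside 0.40–0.60 across cats.

2. Mask pseudoautosomal and escape regions. Locate them as megabase bins averaging under about 0.65 in cats provisionally at 0.70 or higher, lowering both numbers if few cats qualify.

3. Fold each reference fraction r into x = max(r, 1 − r). Given at least ten SNPs, find the maximum-likelihood fit of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), restricting μ to 0.5–1.

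4. Run the same calling, filtering and fitting, with unchanged thresholds, on the two feline autosomes most similar in size to the X. Balanced ones usually give 0.50–0.60, which you should verify in your collection.

5. Reject a cat if either autosome gives 0.60 or more. This decision matters most, because keeping such cats exaggerates both individual skew and variation among animals. Plot the three estimates against one another. Three high values point to a global effect, while one high autosome suggests other allelic effects that could also reach the X.

6. For cats that pass, read 100 × μ as the approximate percentage of sampled cells with the same active X, of unknown parental origin.

The screen is empirical and cannot exclude X-specific artifacts. X estimates under 0.60 are hard to separate from balance. Avoid highly inbred cats, and remember that nearly complete skew looks homozygous in RNA, so finding it takes DNA.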